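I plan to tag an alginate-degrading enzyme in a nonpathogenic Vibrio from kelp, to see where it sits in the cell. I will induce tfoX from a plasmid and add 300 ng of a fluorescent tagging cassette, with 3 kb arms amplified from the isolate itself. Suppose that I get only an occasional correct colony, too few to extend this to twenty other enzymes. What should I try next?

Most people would blame poor homology, but your arms are long and match the strain. I would look at your reliance on a single stimulus, since a working tool can appear feeble when its partner signal is absent. A peptide that unanchors sodium channels, for instance, seems inert in resting sensory neurons but lowers conductance in sensitized ones, probably because they send extra channels to the surface.

TfoX's partner is QstR, which the DNA uptake and integration genes also require. If your isolate makes little of it, you would underrate the strain and might spend weeks on the wrong repair.

Before deleting the nuclease gene dns, swap in a plasmid with qstR downstream of tfoX in one inducible operon. Compare it with tfoX alone and empty vector at equal donor amounts, scoring transformants per viable cell. Rare but real transformants make an isolate a good candidate. A 100-fold gain is possible, though the evidence is too thin to promise it.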